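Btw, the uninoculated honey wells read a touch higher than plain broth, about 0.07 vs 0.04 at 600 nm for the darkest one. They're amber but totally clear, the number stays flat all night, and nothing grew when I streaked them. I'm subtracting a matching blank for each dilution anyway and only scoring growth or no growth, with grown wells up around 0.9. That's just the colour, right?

Yes, that's just the colour. Amber honey absorbs mostly in the blue, but the absorbance tails out to 600 nm, so an extra 0.03 in the darkest sample is entirely reasonable. Clear wells, a flat trace overnight and clean streaks give you no reason to suspect contamination or anything precipitating.

Subtracting a matching blank for each dilution is the right correction, since the colour falls as the honey is diluted. It would hardly affect your calls even if you skipped it, because grown wells at 0.9 sit more than 0.8 above your highest blank. There's no need to filter out the colour, change wavelength or repeat anything.

If you haven't already fixed a cutoff for growth, something like 0.1 above the matching blank would work well with those numbers. Use the same cutoff and reading time for every plate, and don't worry if a clear well comes out slightly negative after subtraction, as that's ordinary variation between wells. Should one ever land near the cutoff, look for a bubble, condensation or a small button of cells before scoring it.

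For the methods, it's enough to say that OD600 was corrected against uninoculated broth containing the same honey at the same concentration, and to give your cutoff. Carry on as you are.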